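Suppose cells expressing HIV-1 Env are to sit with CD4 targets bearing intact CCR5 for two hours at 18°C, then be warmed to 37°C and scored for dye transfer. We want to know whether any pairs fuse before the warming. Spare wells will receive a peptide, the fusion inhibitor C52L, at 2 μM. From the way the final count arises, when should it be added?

The final count above background is fusion before warming plus fusion afterward. C52L blocks fusion from the moment it is added, so adding it at the transition removes the second term and leaves the first. Adding it at mixing would remove both, giving zero whatever the cells would have done. Early addition matters for the rescue peptide S22, whose benefit with truncated CCR5 can depend on its presence throughout a cool hold. Here the receptor is intact and the peptide is an inhibitor, so add the 2 μM C52L just before warming.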